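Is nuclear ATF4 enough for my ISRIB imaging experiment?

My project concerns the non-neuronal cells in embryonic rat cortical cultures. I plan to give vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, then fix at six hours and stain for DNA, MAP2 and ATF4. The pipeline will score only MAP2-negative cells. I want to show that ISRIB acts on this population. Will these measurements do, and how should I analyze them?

Yes, they will, because you are scoring the MAP2-negative cells. At your doses, ISRIB suppresses ATF4 in the non-neuronal cells of cortical cultures, so nuclear ATF4 is a suitable measure of its activity.

The trouble with this marker concerns the neurons in the same dish. In them, ISRIB can partly restore protein synthesis while ATF4 remains close to fully induced. That finding varies from lab to lab, so anyone studying those neurons should check translation and ATF4 together. Your question doesn't require the extra assay.

Here is how I would run it.

1. Include all three conditions in each independent culture preparation, with matched solvent and replicate wells.

2. Fix at six hours as planned, and stain the wells together. Choose an exposure that does not saturate ATF4 in the thapsigargin wells, and keep it for every condition.

3. Outline nuclei using the DNA channel. Outlining them by ATF4 would lose the dim nuclei that you most need to count.

4. Exclude MAP2-positive cells, along with any nuclei that overlap a neuronal cell body too closely to assign. Inspect some fields by eye, since misclassified neurons could make the suppression look weaker.

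5. Measure mean ATF4 intensity in each remaining nucleus and subtract background. Summarize by well and then by preparation, treating preparations as your biological replicates.

6. Confirm that thapsigargin raises ATF4 over vehicle, then compare thapsigargin alone with thapsigargin plus ISRIB.

Bright neuronal nuclei in the ISRIB wells do not count against your result. If the induced signal falls in the MAP2-negative population, conclude that ISRIB is acting in those cells and carry on with your project.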